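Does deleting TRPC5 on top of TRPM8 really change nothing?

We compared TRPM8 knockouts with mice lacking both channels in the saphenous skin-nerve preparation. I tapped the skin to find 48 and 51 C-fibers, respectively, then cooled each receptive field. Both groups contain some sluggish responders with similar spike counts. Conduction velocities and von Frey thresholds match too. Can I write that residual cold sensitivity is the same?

Not yet. About 50 units can miss a strongly responding class comprising up to roughly 6% of fibers, even mechanosensitive ones, making different genotypes look identical. Matching velocities and thresholds cannot exclude that. In each genotype, hold the skin at 33–35°C so that warm thresholds stay visible, and glide ice just above the corium without touching. Follow brisk responses with controlled cooling. Screen at least 100 filaments per line and report positives per filament tested, keeping your tapped sample for responder percentages. Hits will be few, so check any difference pharmacologically.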